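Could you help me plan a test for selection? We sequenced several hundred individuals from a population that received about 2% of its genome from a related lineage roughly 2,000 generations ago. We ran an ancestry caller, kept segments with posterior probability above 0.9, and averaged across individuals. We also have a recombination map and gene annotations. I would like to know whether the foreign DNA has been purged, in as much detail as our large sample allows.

Your admixture is both old and rare, so tracts span only about 1/2,000 of a Morgan and many will be missed. Averaging cannot restore a tract overlooked in every carrier. Expect callers to agree poorly at tens to hundreds of kilobases, and well only above several megabases.

The errors probably have a direction, too. Tracts are physically longer and more detectable where recombination is low. That lowers the ancestry–recombination correlation, which purging would raise, and some callers and thresholds can send it below zero. Here is what I would do.

1. Add at least two callers. Where possible, build frequencies from mean posteriors as well as from several thresholds.
2. Interpolate ancestry and recombination onto an even grid, using genetic distance if timing matters. Cap extreme recombination rates, or take logs if they vary widely.
3. Run a maximal overlap Haar wavelet transform on each chromosome, because ordinary windows mix scales.
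4. For each scale, calculate variances as mean squared coefficients, and correlations, ρ, between signals' coefficients. Weight the chromosomes containing that scale by length, and jackknife over chromosomes for uncertainty.
5. Compare the ancestry maps with one another first. This matters most, because it determines which scales you can interpret.
6. Then compare each with recombination. A scale adds ρ√(pq) to the overall correlation, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the rest.

Claim selection only if it survives changes of caller and threshold, and check gene density as a confounder. At dependable scales, ρ² is a rough lower bound on selection's share of ancestry variance.

Treat negative fine-scale values as suspected artifacts, although a real reversal of selection could produce them. Callers can also share biases. The megabase guideline rests on one admixture history without ground truth, so let step 5 set your limit.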